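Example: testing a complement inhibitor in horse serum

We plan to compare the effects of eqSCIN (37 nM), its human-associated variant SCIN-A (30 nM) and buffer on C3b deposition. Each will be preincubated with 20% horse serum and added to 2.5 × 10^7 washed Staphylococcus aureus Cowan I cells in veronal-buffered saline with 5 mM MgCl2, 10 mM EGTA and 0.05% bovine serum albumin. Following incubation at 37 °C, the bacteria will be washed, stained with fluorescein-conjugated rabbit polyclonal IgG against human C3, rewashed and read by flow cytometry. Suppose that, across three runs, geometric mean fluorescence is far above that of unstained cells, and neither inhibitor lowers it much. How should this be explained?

Fluorescence reports C3b only if the antibody binds through its antigen-binding sites. Cowan I is exceptionally rich in protein A, which binds rabbit IgG strongly through Fc. Much horse IgG binds protein A weakly, so the serum will not reliably block it. All three groups can therefore stain brightly regardless of complement, and unstained cells cannot reveal this background.

Repeat with F(ab′)2 anti-C3 or a protein A-deficient strain, include stained heat-inactivated-serum and no-serum controls, and titrate the inhibitors once the signal is complement-dependent.

The bright, unchanged signal most likely reflects protein A capturing the detection antibody, so it does not establish that either inhibitor is inactive.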